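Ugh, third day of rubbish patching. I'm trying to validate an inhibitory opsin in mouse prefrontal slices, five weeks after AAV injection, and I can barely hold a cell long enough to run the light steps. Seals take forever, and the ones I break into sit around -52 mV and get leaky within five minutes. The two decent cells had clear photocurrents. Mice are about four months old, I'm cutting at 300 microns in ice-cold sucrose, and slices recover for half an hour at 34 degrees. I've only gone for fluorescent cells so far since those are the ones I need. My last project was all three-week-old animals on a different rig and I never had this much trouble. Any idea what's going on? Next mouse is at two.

My bet is slice health, since four-month-old cortex is much less forgiving than juvenile tissue. At two, patch a few nonfluorescent cells first, including some outside the injection area. If they're equally bad, it's the slices or rig. If only fluorescent cells are bad, suspect overexpression, choose dimmer ones today, and try a lower titer or three weeks' expression next.

For this mouse, perfuse with cold, well-carbogenated cutting solution and get the brain out within a minute. If you can make NMDG-HEPES solution in time, perfuse and cut in that, recover in it at 34 degrees for just 10 to 12 minutes, then hold for an hour in room temperature HEPES aCSF. Otherwise, keep the sucrose, do your warm recovery in aCSF, and add 30 to 60 minutes at room temperature. Aim for smooth cells at least 50 microns deep, and keep fluorescence searches brief.

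Since the rig is also new to you, check beforehand that the pressure line holds and a pipette tip doesn't drift over ten minutes. Confirm that the aCSF is 300 to 310 mOsm, thaw fresh internal at about 285 to 290, and pull fresh 3 to 5 megohm pipettes.

If healthy-looking cells still won't seal, have a colleague try one of your slices on their rig with their internal. Success there points to your setup or solutions.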